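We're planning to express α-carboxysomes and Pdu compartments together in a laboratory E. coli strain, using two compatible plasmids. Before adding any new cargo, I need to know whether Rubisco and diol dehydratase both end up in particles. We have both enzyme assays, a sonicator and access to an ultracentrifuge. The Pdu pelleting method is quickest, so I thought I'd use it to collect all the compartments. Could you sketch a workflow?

Purify the cells in two separate ways, once by the Pdu protocol and once by the carboxysome protocol. In Salmonella Typhimurium LT2 making both compartments, each protocol delivers its own enzyme's activity and none detectable from the other. That happens even though both deliver intact particles about 120–130 nm across and both products contain carboxysome shell proteins. It isn't established that E. coli behaves the same way, but a Rubisco blank in your Pdu pellet would be unsafe grounds for saying that encapsulation had failed.

Start from a single culture and separate it into two lots while the cells are still whole. From then on, keep to each standard method, including its own lysis.

For the Pdu lot, combine Tris, KCl, magnesium and propanediol buffer with B-PER II at 2:3, and include lysozyme and DNase I. Allow 50 minutes for lysis at room temperature. After a 12,000 × g clearing spin, collect particles from the supernatant at 20,000 × g for 20 minutes. Wash and resuspend them, then give them another clearing spin.

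For the carboxysome lot, use sonication in Tris, EDTA, magnesium and bicarbonate buffer supplemented with 10% CelLytic B. Follow a 12,000 × g clearing spin with pelleting at 47,000 × g. Load the resuspended material on 10–50% sucrose, run it at 105,000 × g for 30 minutes, and draw off the 40% fraction.

Next, match the protein input and run both of your assays on each lot. If Rubisco activity lies mainly in the gradient sample, your quick method under-reports it in this host. The dehydratase comparison tells you the equivalent about the gradient.

Reserve the ultracentrifuge for harvest day, and decide about new cargo once you have both enzymes measured in both lots.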